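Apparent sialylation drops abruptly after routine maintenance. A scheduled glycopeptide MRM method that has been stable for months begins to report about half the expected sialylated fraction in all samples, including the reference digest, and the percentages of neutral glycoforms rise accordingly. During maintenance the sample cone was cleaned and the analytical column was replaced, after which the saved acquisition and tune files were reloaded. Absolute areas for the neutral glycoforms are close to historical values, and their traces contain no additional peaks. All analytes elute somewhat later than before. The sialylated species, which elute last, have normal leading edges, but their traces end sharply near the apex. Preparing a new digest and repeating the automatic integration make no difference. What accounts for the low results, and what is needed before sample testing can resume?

The sialylated peaks are almost certainly running past the end of their scheduled MRM windows. The new column retains everything longer, but the reloaded method kept the old times, so acquisition stops near the apex and about half the area is never recorded. Neutral percentages rise because the total is smaller. Their unchanged areas and lack of extra peaks argue against in-source fragmentation.

Confirm that the cutoffs match the programmed end times, then inject the reference digest with those windows extended or the transitions unscheduled. Complete peaks and the historical sialylated fraction should return.

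Check that the column is the correct type and fully equilibrated, and that no leak or tubing change explains the delay. Then recentre all windows, allowing the full peak width plus about 30 seconds on each side while keeping at least 12 to 15 points per peak. Make sure the divert valve timing and run end also accommodate the last peak.

Before testing resumes, document the adjustment under change control and pass system suitability with replicate reference injections. Invalidate the affected results and reinject, using fresh digests if stability limits have passed, because reintegration cannot recover unrecorded signal. Add a window check to the column replacement procedure.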